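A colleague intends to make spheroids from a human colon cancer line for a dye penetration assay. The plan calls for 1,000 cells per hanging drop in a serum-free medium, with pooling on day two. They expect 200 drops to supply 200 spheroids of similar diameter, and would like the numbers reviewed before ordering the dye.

The yield needs a quick check. Mouse embryonic stem cells form several unequal aggregates per drop in serum-free N2B27, although this line may behave differently. If it does the same, the spheroids will be more numerous, smaller and less even than planned.

Photograph about ten undisturbed drops at 48 hours, and count and size everything in them. One spheroid each confirms the plan. Otherwise, expect 200 × mean count × fraction recovered, and consider trying round-bottomed wells for single spheroids. Base the dye order on the observed count.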